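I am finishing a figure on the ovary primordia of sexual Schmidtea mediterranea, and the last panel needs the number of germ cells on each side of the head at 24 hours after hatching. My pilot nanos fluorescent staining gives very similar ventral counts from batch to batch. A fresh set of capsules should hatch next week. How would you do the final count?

The customary count includes every nanos-positive cell, but here it runs about 2.5-fold high, however well it repeats. More than half of these ventral cells lack piwi-1 and are thought to be somatic. Stain next week's animals for both transcripts, with DAPI, and score each side for nuclei enclosed by both signals in the same optical slice. Make sure nearby neoblasts stain well for piwi-1, then tally nanos-only cells separately. Avoid making klf4l your criterion, because only a little over half of female hatchling germ cells express it.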